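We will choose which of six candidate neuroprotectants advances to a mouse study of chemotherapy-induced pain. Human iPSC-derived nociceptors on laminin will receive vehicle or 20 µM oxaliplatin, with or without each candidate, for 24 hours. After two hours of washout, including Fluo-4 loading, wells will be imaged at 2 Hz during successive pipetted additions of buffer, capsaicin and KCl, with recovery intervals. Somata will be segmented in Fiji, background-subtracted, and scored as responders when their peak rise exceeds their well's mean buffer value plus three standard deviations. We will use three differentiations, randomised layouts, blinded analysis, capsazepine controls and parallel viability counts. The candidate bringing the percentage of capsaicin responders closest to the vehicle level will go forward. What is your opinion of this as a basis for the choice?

Before a neuron contributes to this percentage, it must survive treatment, stay attached through washing, retain Fluo-4 and be segmented. Oxaliplatin may remove cells at each stage, so a depleted well could show a normal percentage among its survivors. Parallel viability counts should reveal gross killing, and KCl identifies remaining cells that cannot respond. However, neither enters the stated selection rule. If oxaliplatin raises capsaicin responsiveness, a candidate that kills or silences sensitive neurons could appear to restore it perfectly.

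The calcium signal must then clear a threshold set by its own well's buffer response. Pipetting applies shear, and oxaliplatin can increase mechanical sensitivity and spontaneous activity. The buffer period may therefore contain part of the injury being studied. A higher mean and standard deviation would raise the threshold in affected wells, discarding capsaicin responses that would count in vehicle wells. Sensitisation could be hidden or even read as lost responsiveness, and candidates could be ranked by how they shift the threshold. More differentiations would reproduce this bias, while capsazepine establishes only that the responses depend on TRPV1.

Other concerns carry less weight. Two hours of washout should reduce direct channel block by most reversible candidates, whereas platinum adducts persist. Imaging at 2 Hz is adequate for somatic capsaicin responses, and adding KCl last prevents it from conditioning them. Somatic calcium cannot represent every feature of neuropathic pain, but that is acceptable in a screen preceding an animal study.

As written, the ranking carries a material risk of advancing the wrong compound. The mechanism is credible, although its size in these cultures is uncertain. Proceed with two analysis changes. Score all wells within a differentiation against one ΔF/F threshold derived from vehicle wells, keeping buffer responses as a separate result. Then rank only candidates that preserve the number of KCl-responsive neurons per field.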